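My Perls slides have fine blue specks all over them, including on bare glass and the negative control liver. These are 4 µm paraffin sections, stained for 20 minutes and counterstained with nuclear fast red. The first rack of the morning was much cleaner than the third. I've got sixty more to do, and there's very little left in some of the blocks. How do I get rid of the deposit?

Your working solution is most likely ageing between racks. Acidified ferrocyanide slowly decomposes and forms its own Prussian blue, which settles on glass and tissue alike. Mix equal parts of 2% potassium ferrocyanide and 2% hydrochloric acid (or your usual strengths) immediately before each rack, filter, and discard after one use. Keep it away from heat and sunlight. It should be clear and pale yellow, never green or blue.

If you already mix it fresh, suspect iron from metal racks or forceps, or residue accumulating in the jar. Use plastic tools and acid-washed glassware, and rinse slides well in distilled water before and after staining, since tap water can carry rust.

Before risking more study sections, run a blank slide and your positive and negative controls in fresh solution and a clean jar. If specks persist, remake both stocks with fresh distilled water and analytical grade acid. Once the controls look right, stain the sixty in small batches, leaving the scarcest blocks until last.

On slides already stained, soaking off the coverslip and washing may shift loose specks, but chemicals that remove the deposit also remove the real stain. Many may still be readable without recutting, because precipitate lies above the tissue's focal plane, while true iron is usually within cells. Just keep them out of automated blue area measurements.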